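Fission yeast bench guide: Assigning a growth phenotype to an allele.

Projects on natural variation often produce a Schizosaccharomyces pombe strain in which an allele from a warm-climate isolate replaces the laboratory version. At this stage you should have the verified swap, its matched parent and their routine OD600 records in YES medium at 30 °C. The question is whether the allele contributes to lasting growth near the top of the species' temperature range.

1. Allow at least a week. An allele scored on its first day or two in the heat can appear neutral despite being beneficial, perhaps because cells retain machinery made before the shift.
2. Establish five lineages per genotype from single colonies at 30 °C, so that one chance mutant cannot decide the outcome.
3. Seed YES at OD600 0.1 and incubate where the parent grows weakly. Keep within 0.5 °C, because growth near the limit is very sensitive to temperature.
4. Log OD600 at 24-hour intervals, reseeding at 0.1 each time, for seven passages. Use an inoculum of 0.1 × new culture volume / current OD600. Fresh medium provides the doublings that a saturated culture cannot.
5. Graph the series and prolong it until both genotypes hold steady. The timing is borrowed from sparse budding yeast evidence and needs checking here.
6. Run a two-sided Welch's t-test on lineage means from a predefined stable window, such as the closing three passages. Counting each day separately would overstate your replication.

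Report the phenotype as 24-hour density, which reflects lag, rate and yield together.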